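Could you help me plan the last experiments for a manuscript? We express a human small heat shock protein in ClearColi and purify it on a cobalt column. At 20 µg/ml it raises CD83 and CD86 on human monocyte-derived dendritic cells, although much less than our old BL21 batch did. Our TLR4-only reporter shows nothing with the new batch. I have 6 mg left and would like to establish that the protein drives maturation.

Put the new batch through polymyxin B resin before making that claim. Changing strains removed the endotoxin stimulus for human TLR4, but your remaining response could come from other bacterial molecules, most likely TLR2-stimulating lipoproteins. The resin can cut such activity sharply even in TLR4-negative material.

Begin by dialyzing against 150 mM NaCl buffered with phosphate at pH 7.4. Bring the protein to 1 mg/ml and save 1 mg untreated. Allow 200 µl of resin per milligram, which makes 1 ml for your other 5 mg, and give it two washes in endotoxin-free PBS. The conditions have not been widely tested, so make sure a small portion stays stable and is recovered. Then keep protein and resin mixing for 8 hours at room temperature. Take off the beads, sterile-filter, determine the concentration again and freeze in aliquots.

For the check, obtain fluorescent THP-1 NF-κB reporters engineered with extra TLR4, MD2 and CD14. Please don't substitute the parent reporter line. It may respond beautifully to synthetic lipopeptide and only faintly to your contaminants, probably for want of CD14.

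Run dilution series of treated and untreated protein at identical concentrations bracketing 20 µg/ml. Matching volumes instead would let protein loss masquerade as purification. Use 50,000 cells in 100 µl, with buffer, ultrapure LPS and a synthetic lipopeptide as controls, and measure live-cell fluorescence after 24 hours. You want your working dose to look like buffer. If it doesn't, repeat with fresh resin or produce the protein in mammalian cells.

Then return to the dendritic cells, which might still sense traces that the reporters miss. Include either an empty-vector preparation taken through every step or a mammalian-expressed version. Your claim is supported if the treated protein exceeds the former or its effect is reproduced by the latter.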